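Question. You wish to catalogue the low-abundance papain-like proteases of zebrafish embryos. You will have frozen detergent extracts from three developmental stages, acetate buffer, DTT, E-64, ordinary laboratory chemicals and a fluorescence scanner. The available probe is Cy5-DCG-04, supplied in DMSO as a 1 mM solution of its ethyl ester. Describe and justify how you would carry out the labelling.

Model answer. The reagent includes a feature for crossing membranes, although the samples present none to cross. Such features are normally removed by enzymes inside the cell. Without efficient removal, the experiment is performed with a different molecule from the one that acts in cells, and selectivity may suffer.

The removable feature here is the ester. In malaria parasite extracts, leaving it on can make most labelled bands nonspecific, probably because the exposed carboxylate helps to steer the probe into the active site. The same trouble is plausible in zebrafish, but must be tested. It would lengthen the catalogue with false entries while obscuring faint true ones.

I would therefore prepare the free acid by mixing 1 µl of stock with 8 µl water and 1 µl of 100 mM NaOH, and incubating for one hour immediately before use. Longer exposure risks the epoxide and dye. I would add 0.5 µl to each 50 µl of extract, buffered with 50 mM acetate at pH 5.5 and containing 2 mM DTT, and label for an hour in darkness.

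A first gel would compare acid and ester at equal loads, each with and without 10 µM E-64 added 30 minutes earlier. If the acid retains the inhibitor-sensitive bands with fewer insensitive ones, I would use it for all three stages and list only the sensitive bands.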